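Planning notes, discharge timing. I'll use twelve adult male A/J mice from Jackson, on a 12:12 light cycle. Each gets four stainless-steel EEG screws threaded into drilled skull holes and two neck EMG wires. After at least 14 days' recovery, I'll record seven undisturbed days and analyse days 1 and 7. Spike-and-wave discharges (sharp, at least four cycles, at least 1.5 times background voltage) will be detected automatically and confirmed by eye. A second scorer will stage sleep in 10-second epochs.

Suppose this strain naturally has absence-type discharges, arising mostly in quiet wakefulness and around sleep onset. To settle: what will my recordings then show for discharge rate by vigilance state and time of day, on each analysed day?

Discharge rates should be highest in quiet wakefulness and around sleep onset, and low in active wakefulness and established sleep, on both days 1 and 7. Hourly counts should follow drowsiness, probably favouring the light phase, although the exact peak will depend on these animals' sleep patterns.

Mice fall asleep repeatedly during the light phase, giving more opportunities for discharges. Could cortical irritation from the screws create the pattern instead? That would require substantial, lasting injury in most animals, which is unlikely with routine screw placement and two weeks' recovery. Acute surgical effects should have subsided, and nothing changes during the recording week, so the two days should look alike.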